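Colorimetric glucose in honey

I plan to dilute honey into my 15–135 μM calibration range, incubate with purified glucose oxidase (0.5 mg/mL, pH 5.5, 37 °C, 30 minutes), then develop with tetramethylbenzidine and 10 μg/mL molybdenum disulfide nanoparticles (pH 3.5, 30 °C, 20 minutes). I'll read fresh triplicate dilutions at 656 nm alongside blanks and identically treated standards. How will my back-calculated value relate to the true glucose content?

Honey usually contains more fructose than glucose, roughly 38% against 31% by weight, along with smaller amounts of maltose and sucrose. Could those sugars add colour? The nanoparticles oxidise tetramethylbenzidine using hydrogen peroxide, so the selectivity comes from the enzyme that makes the peroxide. Fructose would have to react at several percent of the glucose yield to matter, and purified glucose oxidase barely acts on it or on the disaccharides. Sucrose will not hydrolyse appreciably in these short, mild incubations either.

Reaching the middle of your range takes the equivalent of roughly 1 g of honey in 25 L, which also makes the honey's own colour, peroxide and antioxidants negligible. Samples and standards are then practically alike, so any incomplete conversion of glucose is shared and calibrated out.

Your back-calculated value should therefore closely match the true glucose content, within ordinary dilution and calibration error. Weigh the honey, dilute it serially, and expect about 25–40 g of glucose per 100 g for most honeys.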